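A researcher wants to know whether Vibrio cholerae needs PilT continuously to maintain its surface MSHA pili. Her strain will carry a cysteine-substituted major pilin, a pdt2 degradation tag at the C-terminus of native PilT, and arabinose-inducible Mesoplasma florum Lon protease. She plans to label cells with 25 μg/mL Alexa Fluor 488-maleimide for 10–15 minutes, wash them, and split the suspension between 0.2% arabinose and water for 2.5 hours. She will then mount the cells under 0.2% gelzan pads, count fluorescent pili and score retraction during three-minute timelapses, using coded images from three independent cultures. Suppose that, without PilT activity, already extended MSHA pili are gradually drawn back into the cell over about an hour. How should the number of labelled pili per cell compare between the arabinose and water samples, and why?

I first think about what this degradation system relies on. It was developed in growing E. coli, and it needs arabinose uptake, new protease synthesis and ATP. Arabinose induction works in V. cholerae, but these cells have been washed, and the suspension medium isn't specified. A nutrient-poor buffer could slow depletion. Still, freshly grown cells retain some capacity for protein synthesis, and with withdrawal taking an hour, depletion could take roughly 90 minutes and still give the full effect. A moderate delay would shrink the difference without erasing it.

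Arabinose is also less inert here than in E. coli, since it can disturb wall synthesis and round up growing V. cholerae in some media. That would be obvious in her images, and it is much less likely in a washed suspension with little growth.

Then I consider the label, which works as a simple pulse-chase only if the marked structures persist. Could the water sample lose its fluorescent pili too? The maleimide bond is covalent, MSHA pili are comparatively stable on suspended cells, and retracted pilin can be reused with its dye attached. Any growth dilution or shedding should affect both halves similarly, and would have to remove most labelled pili to hide the contrast.

I therefore expect clearly fewer labelled pili per cell with arabinose, approaching none if depletion is efficient, while the water sample stays piliated. Lon removes PilT, and the existing pili are then drawn in, as supposed. Most of that loss will precede mounting, so seeing little retraction in the three-minute movies would be consistent with the lower count.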